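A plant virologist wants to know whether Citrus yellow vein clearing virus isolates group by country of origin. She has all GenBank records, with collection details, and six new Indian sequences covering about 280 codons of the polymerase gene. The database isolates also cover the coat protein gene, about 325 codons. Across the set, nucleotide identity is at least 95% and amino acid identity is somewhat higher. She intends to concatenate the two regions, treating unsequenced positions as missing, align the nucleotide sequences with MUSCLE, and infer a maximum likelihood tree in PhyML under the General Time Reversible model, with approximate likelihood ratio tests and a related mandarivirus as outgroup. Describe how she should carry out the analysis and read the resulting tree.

Your polymerase fragment is about 840 bases and the concatenation about 1,815. At up to 5% divergence, pairs differ at no more than roughly 40 and 90 sites respectively. Could synonymous changes mislead you? Even if every difference fell at third positions, divergence there would be only about 15%, well short of saturation. Translating would discard most of your signal, so nucleotides are the right choice.

The new isolates lack about 54% of the alignment, but share the polymerase region with everything else, so they should lose precision rather than cluster artificially. The outgroup, at roughly 25–30% divergence, may be saturated at synonymous sites, which mainly makes the root uncertain.

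Go ahead as planned. Remove duplicate records, align each region separately, check the reading frames, concatenate, and run GTR with gamma rate variation and SH-like support. Compare with a polymerase-only tree, which checks the new isolates' placement and reveals conflicts suggesting recombination, and rerun without the outgroup. Then map country, host and year onto the tips. Single-country clades with support of about 0.9 or more, drawn from several sites, indicate geographic grouping. Supported mixed clades suggest movement between countries, while short, weakly supported branches are simply unresolved.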